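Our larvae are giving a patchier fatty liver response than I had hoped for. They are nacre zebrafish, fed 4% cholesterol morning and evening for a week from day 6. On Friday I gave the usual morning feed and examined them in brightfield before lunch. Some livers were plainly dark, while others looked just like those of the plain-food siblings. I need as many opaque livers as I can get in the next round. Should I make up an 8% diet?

The telling detail is that your larvae ate on the morning you examined them. Recently fed larvae often have clear livers despite the diet, and even at 8% cholesterol you should expect nearly a third to look clear. Two days without food makes the opacity stronger and much more uniform, possibly because fat moves into the liver from other tissues, although that is unproven.

Stay at 4% and arrange for the feeding week to end on Wednesday at 08:00. Transfer both groups to fresh, food-free water at 10:00, and leave them unfed until you anesthetize and image them on Friday at 10:00. Resist scoring on Thursday, because most of the gain comes on the second day.

Keep lighting and camera settings unchanged, and divide each liver's mean gray value by that of neighboring muscle, reading lower values as darker. Equally fasted siblings should stay clear. If they darken, starvation may be contributing. Check a subset for lipid with Oil Red O.

This timing has not been widely tested, so photograph a few separately housed larvae on all three days. Report your result as fasting-associated steatosis following a 48-hour fast.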